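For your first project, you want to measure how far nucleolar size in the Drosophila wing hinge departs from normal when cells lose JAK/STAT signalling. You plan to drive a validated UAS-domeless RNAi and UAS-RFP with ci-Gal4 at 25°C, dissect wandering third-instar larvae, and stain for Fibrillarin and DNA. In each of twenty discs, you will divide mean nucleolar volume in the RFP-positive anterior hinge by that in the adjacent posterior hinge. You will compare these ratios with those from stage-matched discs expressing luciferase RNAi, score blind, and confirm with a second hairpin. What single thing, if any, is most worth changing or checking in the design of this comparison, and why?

The anterior-to-posterior ratio measures departure from normal only if its denominator stays normal, so each possible error can be compared with an illustrative 30% loss of anterior nucleolar volume.

That loss corresponds to about 11% in diameter, or 0.2 µm for a 2 µm nucleolus. Optical blur will bias individual volumes, but averaging many nucleoli under identical imaging should resolve the shift. If ratios vary by 15% between discs, twenty discs give a standard error near 3%. Intrinsic differences between compartments and the burden of Gal4 and RFP are covered by the luciferase control, while the second hairpin addresses off-target effects and blinding addresses scoring bias.

The posterior hinge is harder to dismiss. It does not express the hairpin, but it belongs to the same growing organ. JAK/STAT signalling supports hinge growth, and ci-Gal4 will impair it throughout the anterior compartment for days. Wing discs coordinate their growth, so slowing one compartment can reduce growth and proliferation in the other, while dying cells can stimulate their neighbours. Nucleoli respond to growth conditions within hours, leaving ample time for posterior cells to adjust.

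The size of that response here is unknown, but it need not be large to matter. If anterior volume falls by 30% and posterior volume by 15%, the ratio is 0.70/0.85, or 0.82, and the apparent loss is only 18%. This bias is several times the sampling error. A second hairpin would reproduce it, and comparison with luciferase ratios would not reveal it.

The main risk is therefore that the internal reference shifts with the treatment. The most valuable change is to compare absolute nucleolar volumes in each compartment with the same compartment of the luciferase discs, stained and imaged together, with the disc as the replicate. The anterior comparison should be the primary measure of departure from normal, and the ratio should be relied on only if the posterior proves essentially unchanged.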